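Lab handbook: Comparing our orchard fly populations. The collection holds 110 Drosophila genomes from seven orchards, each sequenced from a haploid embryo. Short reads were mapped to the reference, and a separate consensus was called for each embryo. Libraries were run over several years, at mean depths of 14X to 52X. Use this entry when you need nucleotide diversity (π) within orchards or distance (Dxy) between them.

1. Mask low-quality, heterozygous and indel-adjacent calls in each genome, because they are unreliable.
2. Compute pairwise distance as differences divided by all sites called in both genomes. Do not require calls across the whole collection. Variable sites fail most often, so that rule can discard most variation and favor reference-like sequence.
3. Plot depth against distance to the reference and to a fixed panel about equally related to all orchards. Shallow genomes look falsely similar even when nearly complete, and the panel keeps ancestry from mimicking depth.
4. Keep genomes above the depth where the curve flattens. This is the main safeguard, and the cutoff must come from your own data.
5. Average distances by chromosome arm, within orchards for π and between them for Dxy.
6. If an orchard has fewer than two deep genomes, divide its π by that of similar-depth genomes from one well-sampled orchard, over the same regions. The shared bias roughly cancels.
7. Replot, because some slope may remain. If it rivals the orchard differences, multiply distances by f(standard depth)/f(observed depth), where f is the fitted curve.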